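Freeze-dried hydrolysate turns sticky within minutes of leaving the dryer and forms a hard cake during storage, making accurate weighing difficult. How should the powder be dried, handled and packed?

The powder is almost certainly taking up moisture, which softens the amorphous peptides until they stick and fuse. Dry it thoroughly, then keep room air away from it.

Freeze layers no deeper than 1 cm at minus 40 °C or below. Run primary drying at about 0.1 mbar with shelves near minus 25 °C, then finish at 25 to 30 °C for 6 to 12 hours. Aim for under 3% moisture and a water activity below 0.2. A cake that is already shrunken or glassy in the chamber has collapsed and needs colder primary drying.

Release the vacuum with dry nitrogen while the product is at room temperature, and cover it immediately. Grind and portion it in a glove bag below about 20% relative humidity, then heat-seal it in foil laminate pouches with desiccant. Store it cool, and let packs warm fully before opening.

Weigh by difference from a capped vial. Better still, dry single-use portions in tared vials, reweigh them sealed and dissolve the entire contents, which avoids handling powder at all.

If it still cakes, reduce salts and sugars before drying, using nanofiltration to limit peptide losses. Where a carrier is acceptable, add low-DE maltodextrin at 20 to 30% of solids, and correct for it when reporting protein content.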